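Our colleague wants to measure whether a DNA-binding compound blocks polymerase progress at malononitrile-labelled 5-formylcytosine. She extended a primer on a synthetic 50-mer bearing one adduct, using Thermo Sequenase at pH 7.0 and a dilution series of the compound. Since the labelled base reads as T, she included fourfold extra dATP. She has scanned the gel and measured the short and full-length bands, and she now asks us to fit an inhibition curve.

Short products at this adduct depend on which nucleotide the enzyme inserts, even with no compound present. Both A and G go in at pH 7.0, and it is A that leads to pausing. Her mixture probably directs more than four fifths of insertions to A, judging from the related KlenTaq polymerase. The resulting background could hide an effect of the compound or be mistaken for one.

Before fitting anything, she should repeat the series with dATP reduced to 37.5 µM, dGTP increased to 150 µM and the other two dNTPs at 75 µM each. Each 10 µL reaction should contain 3 pmol primer, 4 pmol template and 2 U enzyme, and run for two hours at 60 °C.

She should inspect a compound-free lane first. If stalling remains strong relative to full-length product, she can lower the dATP:dGTP ratio again, backing off if dATP shortage creates new stops. Any remaining pause is her baseline. These conditions have only qualitative support, so she needs replicates and an adduct-free template control before trusting a fitted potency.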